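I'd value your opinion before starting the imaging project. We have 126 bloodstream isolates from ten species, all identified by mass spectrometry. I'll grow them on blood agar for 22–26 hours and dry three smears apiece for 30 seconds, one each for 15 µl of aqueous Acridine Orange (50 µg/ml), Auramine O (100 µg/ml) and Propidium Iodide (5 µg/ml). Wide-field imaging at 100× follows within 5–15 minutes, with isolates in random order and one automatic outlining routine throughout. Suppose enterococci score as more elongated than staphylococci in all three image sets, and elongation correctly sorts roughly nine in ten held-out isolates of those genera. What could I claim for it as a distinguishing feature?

Automatic outlining works best on the material it is usually built for: separate, evenly stained cells with clear edges. Dried smears of cocci only partly meet those conditions. Enterococci often lie in pairs and short chains, and a pair outlined as one object looks elongated. Staphylococci also form pairs, however, and enterococci really are ovoid because they lengthen before dividing, whereas staphylococci stay nearly spherical. Merging could therefore alter the size of the difference, but is unlikely to have created it. Inspecting a sample of outlines would show whether the score describes single cells or partly their arrangement.

The method also relies on fluorescence marking the cell's extent faithfully. Acridine Orange and Propidium Iodide chiefly report nucleic acids, Propidium Iodide favours cells with damaged membranes, and differences in brightness can shift an apparent edge appreciably on a cell about a micrometre wide. Absolute dimensions may well differ between stains. To explain this result, though, three dyes with different staining behaviour would each have to stretch one genus relative to the other, consistently enough to sort most unseen isolates. That is implausible for rigid-walled cells after minutes of exposure. The shared drying step is similarly unlikely to turn spheres into ovoids in only one genus.

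The supportable claim is that measured elongation is a useful feature for distinguishing enterococci from staphylococci in this collection, with the same direction under all three stains and roughly 90% accuracy on held-out isolates. It agrees with their known morphology. Accuracy should be given for each genus, using the number of isolates actually tested. The claim applies to 22–26 hour blood agar growth prepared and imaged this way. Species identification, separation from other ovoid cocci such as streptococci, and performance directly on blood culture broth would each need their own test.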